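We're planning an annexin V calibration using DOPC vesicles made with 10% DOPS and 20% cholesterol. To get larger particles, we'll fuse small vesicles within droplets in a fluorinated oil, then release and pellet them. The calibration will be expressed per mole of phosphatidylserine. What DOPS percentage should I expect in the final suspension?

You can't count on 10%. Droplet-fused, pelleted DOPC/DOPG/rhodamine-PE vesicles retain DOPC and dye about a third as well as DOPG. For your mixture, a shift is a risk to check, and that factor shouldn't be borrowed.

Run input and product by LC-MS/MS with internal standards covering your lipids. Multiply each starting fraction by its final-to-initial standardized signal ratio, then rescale to 100%. If the composition has moved, try a pilot enriched in the poorly retained lipids, rechecking composition, size and yield. Base your calibration on the measured DOPS percentage.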